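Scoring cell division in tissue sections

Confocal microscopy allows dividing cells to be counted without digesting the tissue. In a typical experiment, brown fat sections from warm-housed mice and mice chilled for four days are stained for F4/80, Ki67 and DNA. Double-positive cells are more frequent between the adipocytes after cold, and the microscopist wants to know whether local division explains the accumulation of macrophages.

An F4/80 outline can belong to a monocyte-derived dendritic cell as well as a macrophage. Cold expands these dendritic cells, and transcript evidence, though limited, places cycling mainly in dendritic populations. Double-positive cells therefore need identifying first. Stain further sections for Ki67 with CD64, MerTK, CD11c and MHCII. Score CD64+MerTK+ macrophages separately from the remaining CD11c+MHCII+ dendritic cells, and conclude that cold stimulates macrophage division only if their own labelled fraction rises. Without those markers, report cycling "F4/80+ myeloid cells", with dendritic cells as likely contributors.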